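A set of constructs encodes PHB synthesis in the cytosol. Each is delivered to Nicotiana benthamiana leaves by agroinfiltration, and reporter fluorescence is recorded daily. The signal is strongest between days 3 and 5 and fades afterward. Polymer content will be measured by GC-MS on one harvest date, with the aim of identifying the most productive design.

A harvest at maximum fluorescence could wrongly label productive constructs as inactive. Fluorescence roughly tracks the protein present now, whereas polymer is the running total of synthesis. Neglecting breakdown, PHB content equals average synthesis rate multiplied by elapsed time. Cytosolic synthesis is slow, so this total can still be undetectable on day 5. To raise it, renew expression by re-infiltrating the same areas on day 5, and extend the time by harvesting on day 13. The separate contributions of these two changes are untested, so retain both unless you check them.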